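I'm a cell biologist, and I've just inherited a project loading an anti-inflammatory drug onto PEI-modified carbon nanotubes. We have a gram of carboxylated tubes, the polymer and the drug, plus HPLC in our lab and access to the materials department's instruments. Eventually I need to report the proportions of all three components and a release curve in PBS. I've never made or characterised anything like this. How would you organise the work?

Build the material in stages, measuring PEI by nitrogen content before loading, drug by HPLC, and tubes by difference. The drug may contain nitrogen too.

1. Establish the HPLC calibration and the drug's solubility and stability in PBS. Arrange training in contained handling of dry nanotubes.

2. Sonicate 100 mg of tubes in 100 mL water, add 200 mg PEI and stir overnight. Filter, wash thoroughly and freeze-dry. Adsorption is simplest, but use EDC/NHS coupling if the coating sheds, since free PEI is cytotoxic. Wash out those reagents well, as both contain nitrogen.

3. Request CHN elemental analysis of the dry tubes, PEI and coated tubes. From their nitrogen percentages, PEI wt% = 100 × (N_coated − N_tubes)/(N_PEI − N_tubes). Thermogravimetric analysis (TGA) of all three is a useful cross-check, using 5 mg each under nitrogen at 10 °C/min to 700 °C. The first two let you correct the coated sample's loss. In air or oxygen, tubes may burn with the PEI, overstating it despite that correction.

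4. Stir 20 mg of carrier overnight with 10 mg of dissolved drug, using aqueous ethanol if needed. Collect, rinse briefly and dry. Assay the supernatant and rinses, then confirm loading by solvent extraction. With 10% drug and a carrier containing 30% PEI, you have 27% PEI and 63% tubes.

5. Dialyse triplicates against PBS at 37 °C, with enough volume to stay below a third of drug saturation. Sample from 15 minutes to 72 hours, replacing the buffer withdrawn and correcting for it. Include free drug, because the membrane alone can mimic sustained release.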